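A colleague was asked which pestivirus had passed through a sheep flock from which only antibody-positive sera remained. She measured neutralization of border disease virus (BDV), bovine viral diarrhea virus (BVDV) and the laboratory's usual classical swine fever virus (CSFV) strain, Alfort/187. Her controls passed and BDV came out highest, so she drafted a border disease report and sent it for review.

Such titers reflect the particular strains chosen as well as the infection. Sheep with a CSFV-related ovine pestivirus can also rank BDV above Alfort/187, a genotype 1 strain, while neutralizing genotype 2 CSFV far better than either. Her panel needed two genotype 2 strains, and ideally the ovine virus, from the outset. She should rerun it with them, compare each species' highest endpoint titer, and require a fourfold lead. BDV remains probable only if it still wins. A genotype 2 lead is suggestive only and needs official exclusion of CSFV.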